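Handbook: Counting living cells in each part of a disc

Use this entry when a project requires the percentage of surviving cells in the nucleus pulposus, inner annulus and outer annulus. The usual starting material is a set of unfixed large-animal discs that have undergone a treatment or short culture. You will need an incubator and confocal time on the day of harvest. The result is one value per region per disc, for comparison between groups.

Steps 2 and 4 matter most. Stained directly, healthy outer annulus can read a few percent viable instead of about 90%, because Calcein AM misses living cells while ethidium homodimer-1 (EthD-1) still reveals dead ones.

1. Begin the dead control more than a day early. Snap-freeze a disc in liquid nitrogen and thaw at 37°C, twice, then hold it in PBS at 56°C for 24 hours. Freezing at −20°C can leave calcein signal.
2. Dissect a fresh live control and sample every region. Only living tissue can show that living cells go undetected.
3. Remove bone and cut 3–5 mm pieces. Separate the regions, because they stain differently.
4. Digest for 1 hour at 37°C with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. This probably opens the matrix to dye, which cutting alone does not ensure. Omit it only where live controls already stain well.
5. Stain in 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C. Keep the tubes dark to protect the dyes.
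6. Wash twice, coverslip in PBS and image immediately. Lock settings using both controls, as live tissue alone invites underexposure of red.
7. Count at least three fields per piece, avoiding blade damage. Report 100 × green/(green + red).
8. Confirm that all live control regions exceed roughly 85% and dead controls approach zero. If fresh annulus falls short, resolve dye access first.
9. Compare red counts in killed pieces with and without enzyme, since losing dead cells would inflate viability.

For intact maps or later imaging, shake an undigested quarter, without endplate, in 0.5 mg/mL MTT for 3 hours at 37°C. Cut 10 µm cryosections, fix, add DAPI and score cells without formazan as dead. Lactate dehydrogenase activity lingers up to 36 hours after death, so keep that stain for cultures beyond five days and cross-check any outer annulus death.

Validation is limited to one laboratory's bovine discs, cultured overnight at most. Recheck both controls for longer cultures, human discs, tendon or cartilage.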